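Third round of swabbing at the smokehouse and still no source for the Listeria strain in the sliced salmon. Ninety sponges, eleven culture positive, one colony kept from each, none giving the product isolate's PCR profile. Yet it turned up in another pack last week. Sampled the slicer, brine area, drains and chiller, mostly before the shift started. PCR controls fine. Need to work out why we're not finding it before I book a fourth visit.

My best bet is that you've already sampled it but missed it by keeping one colony per sponge. Sites often carry several Listeria strains, and enrichment can favour L. innocua or another L. monocytogenes over yours.

Before booking, go back to any retained broths or plates from the eleven positives. If your PCR is strain specific, test DNA from plate sweeps, with a spiked inhibition control. If it's a fingerprint, type 10 to 20 haloed colonies per sample from ALOA. Finding the strain there settles it.

If the profile depends on marker genes, it could also have rejected a true match. Members of one clone can lose a marker, such as lmo1118 for CC9 (serogroup IIc), and controls won't reveal that. Exclude only isolates positively identified as another species or clonal complex, then sequence the rest of the eleven alongside the product isolate and compare whole genomes.

Then there's timing, since a strain deep inside equipment may only emerge once it runs. If the retests are negative or nothing was kept, sample at least three hours into production, collect slicer debris, and dismantle blade guards, rollers, the skinner and any brine injector. Plate both enrichment stages and freeze some of each in glycerol.

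It could also be arriving on the fish or from an area you haven't swabbed. On the same visit, follow one lot through raw, brined, smoked and sliced stages, and concentrate on where the strain first appears. Check whether the positive packs share a supplier or line.

Meanwhile, repeat positive packs warrant holding product, deep cleaning and reviewing recall and notification duties now. Swab the dismantled parts before they're disinfected.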